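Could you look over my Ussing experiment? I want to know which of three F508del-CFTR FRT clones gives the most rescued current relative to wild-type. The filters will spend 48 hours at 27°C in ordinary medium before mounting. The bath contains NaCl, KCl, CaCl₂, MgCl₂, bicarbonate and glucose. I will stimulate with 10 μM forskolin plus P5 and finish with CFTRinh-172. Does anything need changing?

Your plan can stay as it is. A bath without phosphate understates F508del-CFTR current when the rescue comes from a corrector such as lumacaftor. Your rescue comes from two days at 27°C, and for FRT cells treated that way and stimulated strongly with forskolin and P5, phosphate-free buffer is adequate.

Mount replicate filters of each clone alongside wild-type, let the stimulated current plateau, and measure the drop after CFTRinh-172. Divide each clone's mean by the wild-type mean, state the recording conditions, and take the clone with the highest value.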